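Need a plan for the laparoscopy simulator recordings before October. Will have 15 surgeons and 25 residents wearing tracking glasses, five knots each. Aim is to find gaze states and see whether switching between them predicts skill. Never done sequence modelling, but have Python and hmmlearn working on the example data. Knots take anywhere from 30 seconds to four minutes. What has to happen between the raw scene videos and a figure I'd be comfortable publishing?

Most of the work is converting gaze from the moving scene camera into meaningful task coordinates, so pilot the whole pipeline on two or three people now.

1. Define skill first. I'd use blinded video ratings as the main outcome and surgeon versus resident as secondary.
2. Put AprilTags around the monitor, record the simulator feed, and synchronise with an event visible in both videos. Check calibration before each knot, aiming for about 1 degree.
3. Map gaze onto the screen with a homography for each frame, using OpenCV or the manufacturer's software. If the laparoscope moves, you'll also need task landmarks.
4. Trim to each knot, detect fixations with a method that handles head movement, and set exclusions beforehand, such as over 25% missing gaze.
5. Track the instrument tips and knot with DeepLabCut, then describe each fixation by its distance to each and its log duration. If tracking fails, hand-code fixation targets and analyse those transitions directly.
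6. Standardise the features and fit one GaussianHMM across participants so that states are comparable. Pass the lengths argument to keep knots separate. Try two to six states with 20 initialisations each, choose using likelihood on held-out people, and watch clips before naming states.
7. Calculate occupancy, transition probabilities and switches per second. Raw counts would mostly measure knot duration, and short knots give noisy estimates, so pool each person's five.
8. Predict skill from a few prespecified features using ridge regression. Hold out whole participants, refitting the scaling and HMM within each fold. Check whether gaze improves on completion time alone, since experts are usually faster.

For the figure, show the states on a simulator frame, example state timelines, switching rate with one dot per person, and held-out predictions against ratings, with a confidence interval and permutation test for performance. Your pooled fits may well be stable, but permuting ratings won't reveal dependence on initialisation, so repeat step 8 with ten preset seeds for the restarts and report every result.

Allow roughly two weeks for piloting and six for processing and analysis after recording. Book the surgeons first.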